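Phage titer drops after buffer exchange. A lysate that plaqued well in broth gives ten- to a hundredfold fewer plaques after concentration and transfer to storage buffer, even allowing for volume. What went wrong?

Most likely the phage stuck to the concentrator or clumped during concentration. Titer the starting lysate, filtrate or supernatant, concentrate and a device rinse, comparing total PFU.

- If the rinse is rich or phage disappears during concentration, suspect sticking or clumping. Preblock membranes with 1% BSA, spin gently and never to dryness. Let pellets resuspend overnight at 4 °C without vortexing.
- If the titer keeps falling, suspect insufficient salt or divalent cations. Confirm by diluting lysate a hundredfold into buffer and broth and comparing overnight. Switch to SM (50 mM Tris pH 7.5, 100 mM NaCl, 8 mM magnesium sulfate, 0.01% gelatin).
- If phage is in the discarded liquid, use a tighter membrane or precipitate longer.

If losses persist, dialyze against SM or simply refrigerate the filtered lysate.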